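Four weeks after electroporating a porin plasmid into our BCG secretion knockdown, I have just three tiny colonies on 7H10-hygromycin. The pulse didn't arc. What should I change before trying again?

I'd change the plates first. A porin such as MspA can sensitise BCG to the malachite green in 7H10, so try 7H9 with 1.5% agar, OADC and 50 µg/mL hygromycin. Keep the knockdown unrepressed and omit other antibiotics.

Poor competence is the next suspect. Use fresh cells at OD 0.6 to 0.8, washed three times in room temperature 10% glycerol, with 0.5 to 1 µg DNA and 24 hours of recovery.

Transform empty vector alongside and plate both on both agars. Few colonies everywhere implicates the cells or selection. If only the porin plasmid fails on both, use a weaker promoter or an integrating vector. For an ESX-5 knockdown, also try homemade 7H9 agar without copper or zinc, since either can slow such strains carrying MspA, even unrepressed, though that's uncertain for BCG on plates.

Give your three colonies another two weeks, bagged, then grow them up and sequence the insert, since survivors may have inactivated it. One could be fine.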